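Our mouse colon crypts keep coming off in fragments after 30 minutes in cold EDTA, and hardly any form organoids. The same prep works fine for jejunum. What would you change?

My best bet is that the crypts haven't loosened enough, so shaking snaps off the tops and leaves the stem cells behind. Colon usually needs more chelation than jejunum. I'd flush well, open it lengthwise, wipe off the mucus and rock 3 to 5 mm pieces in 5 mM EDTA in calcium- and magnesium-free PBS for 60 minutes on ice. Then move them to fresh PBS, shake for 15 to 30 seconds and collect three or four separate fractions, keeping those richest in long crypts with rounded bases.

I'd also check the medium, because the EGF, Noggin and R-spondin mix that suits jejunum won't support colon well. Add 50% Wnt3a conditioned medium or about 0.5 nM Wnt surrogate, or use 50% L-WRN medium. Include 10 µM Y-27632 for the first two or three days.

To tell the causes apart, look at the fractions and a piece of leftover tissue under the microscope:

- If crypt bases are still in the tissue, chelation was too weak. Give it another 15 to 20 minutes in fresh EDTA and shake again.
- If the tissue is empty and you have only debris, handling was too rough. Shake more gently, avoid vortexing and use wide-bore tips.
- If intact crypts seal up overnight but die by day three, suspect weak Wnt activity and try a fresh batch.

Coat tubes and tips with 1% BSA, since crypts stick to plastic. Use a 100 µm strainer, spin at about 150 g for three minutes at 4 °C, and plate 200 to 500 crypts per 50 µl dome. Start with the distal half, which usually grows more readily.

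If release is still poor, try the EDTA at room temperature for 20 to 30 minutes, or digest minced tissue with about 0.5 mg/ml collagenase at 37 °C, checking every ten minutes. Splitting one colon between these and the longer cold incubation should settle it in one prep.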